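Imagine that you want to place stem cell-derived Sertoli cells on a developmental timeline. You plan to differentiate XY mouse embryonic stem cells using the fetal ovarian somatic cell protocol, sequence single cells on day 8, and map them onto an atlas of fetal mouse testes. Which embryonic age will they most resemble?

Most people would trust the Y chromosome, perhaps adding extra FGF9. Either way, you get female-like cells and almost no Sertoli-like cells to date.

So keep the first two days of 14 μM CHIR99021, because Nr5a1 needs that WNT activation. Then, four days after aggregating epiblast-like cells, inhibit WNT with 20 μM IWR1, alongside 20 ng/mL BMP4 and 2 ng/mL FGF9. Sertoli-like cells emerge, and those from one reporter line are known to support haploid cell formation in cultured testes.

Sequence only when day 8 Nr5a1-positive cells show Amh up and Foxl2 down against vehicle.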